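When does taking something away fail to show that it matters? Non-replicating HIV particles, opened with a pore-forming peptide, normally need a stabilising molecule called IP6 to make DNA. At low peptide doses they manage without it, possibly because remnants of membrane support the core.

Yeast use mitochondrial division to help keep protein clumps out of their offspring. Block division and the clumps still stay behind, now caught in nets of fused mitochondria. The mechanisms differ, but both experiments leave room for an understudy.

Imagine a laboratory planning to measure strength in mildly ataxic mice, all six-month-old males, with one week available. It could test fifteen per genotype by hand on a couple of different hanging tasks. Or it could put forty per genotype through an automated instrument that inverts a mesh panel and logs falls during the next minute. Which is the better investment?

The instrument cannot tell what is keeping a mouse up. On ordinary cage lids, impaired mice can hang as long as healthy ones, and their understudy is probably posture: body still, hind paws hooked, tail wrapped. A mesh panel may permit the same, so forty mice could yield a precise tie that hides a large deficit.

Choose the smaller study. Film the mice on mesh and score those habits to see whether the suspicion holds. Then give each three one-minute trials on a 3 mm rod over padding, where it must raise its hindquarters and travel. Record how it moves and when it falls, and count reaching an end post as success.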